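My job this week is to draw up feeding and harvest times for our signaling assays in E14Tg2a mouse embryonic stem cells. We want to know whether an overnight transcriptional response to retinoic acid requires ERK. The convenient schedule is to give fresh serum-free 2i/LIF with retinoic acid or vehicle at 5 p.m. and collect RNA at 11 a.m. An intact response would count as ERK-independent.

That schedule has a hole in it. Phosphorylated ERK returns about eight hours into 2i, around 1 a.m., so an intact response could still have used ERK. Serum/LIF with just 1 µM PD0325901 keeps it suppressed for a day. This isn't every group's experience, so I'll blot phosphorylated and total ERK at 7 p.m. and 11 a.m. in both media and inhibitor-free serum/LIF. With suppression confirmed, I'll keep the timetable but compare retinoic acid against vehicle in serum/LIF with and without PD0325901, after two passages of adaptation.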